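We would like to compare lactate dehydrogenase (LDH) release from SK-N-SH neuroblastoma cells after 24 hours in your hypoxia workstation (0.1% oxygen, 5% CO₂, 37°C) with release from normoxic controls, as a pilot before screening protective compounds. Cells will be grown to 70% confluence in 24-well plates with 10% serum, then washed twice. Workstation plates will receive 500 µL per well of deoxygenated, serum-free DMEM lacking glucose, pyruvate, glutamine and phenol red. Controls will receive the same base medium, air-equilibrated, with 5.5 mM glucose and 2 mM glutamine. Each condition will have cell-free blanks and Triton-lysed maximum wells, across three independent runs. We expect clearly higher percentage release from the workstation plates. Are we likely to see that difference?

Let's start with what the workstation cells can live on. At 0.1% oxygen, respiration is severely constrained, and without glucose they can't compensate through glycolysis. Glutamine, pyruvate and serum are gone too, and two washes should leave very little fuel behind. The medium is already deoxygenated, and although the plastic releases some oxygen early on, that can't replace the missing substrate. Over 24 hours I'd expect ATP failure and membrane rupture, which is what releases LDH.

Could the controls die enough to close the gap? Serum withdrawal may raise their baseline, but they have oxygen, glutamine and about 2.75 µmol of glucose per well. A couple of hundred thousand cells using roughly 0.2 to 0.4 pmol each per hour would consume 1 to 2 µmol, so the supply should last. Washing damage applies to both sides.

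Then does the assay read both sides fairly? Neither medium contains serum to add LDH, pyruvate to inhibit the reaction or phenol red to affect absorbance. Acid could damage released enzyme in a hypoxic culture, but these cells have no glucose from which to build up much lactic acid, and the medium is buffered under CO₂. Hypoxia might induce LDH, starvation might reduce it, and controls may keep growing, so the total per well could differ. That would undermine a shared maximum, but you have Triton wells and blanks for each condition. Those also largely account for any difference in evaporation. Some enzyme released early could lose activity, but LDH is stable enough over these hours that I'd expect this to trim a large difference at most.

The conditions differ in nutrients as well as oxygen, so the result will reflect combined oxygen and substrate deprivation. That's a suitable injury for a protection screen. Whether 24 hours leaves enough cells to rescue is still unmeasured, but the pilot will show how severe the injury is, and three independent runs should resolve a large effect.

Yes, you're likely to see clearly higher percentage release from the workstation plates, and I'd run the pilot as planned.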